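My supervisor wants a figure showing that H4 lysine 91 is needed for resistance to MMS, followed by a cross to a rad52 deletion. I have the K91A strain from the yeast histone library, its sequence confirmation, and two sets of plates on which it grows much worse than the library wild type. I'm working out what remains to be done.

A figure made today would credit K91A with everything that has happened to this stock, including any genome doubling or unrelated mutation. A rushed cross could add a false synthetic lethality, because a diploidized strain still mates and the triploid leaves mostly dead spores.

I'll therefore begin by measuring DNA content by flow cytometry, using known haploid and diploid cultures for comparison. Whatever that shows, I need a new K91A strain. My host will be a haploid with one H3-H4 locus replaced by a different marker and one left intact. I'll transform in the marked cassette, find colonies that have exchanged markers, and verify them with flanking PCR and sequencing. The other locus deletion, and later rad52, will come in by crossing.

I'll make the wild type in parallel, recheck ploidy, and freeze everything early. Several independent isolates then go on MMS and on plain medium, since rebuilding might erase the sensitivity or expose poor growth without any drug. The legend can name lysine 91 once sensitivity recurs and cosegregates with K91A.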